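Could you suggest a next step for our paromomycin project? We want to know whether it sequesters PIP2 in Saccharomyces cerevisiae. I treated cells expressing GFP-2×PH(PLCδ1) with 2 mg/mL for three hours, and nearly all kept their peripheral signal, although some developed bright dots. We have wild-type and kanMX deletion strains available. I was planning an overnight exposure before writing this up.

Reduce the cells' PIP2 before extending exposure. With a full pool, the reporter can stay put for hours, probably because it wins the competition for lipid. That expectation comes only from neomycin, so test it as follows.

1. Use your wild type, since kanMX confers aminoglycoside cross-resistance. Introduce galactose-inducible myristoylated p110α to consume some PIP2, and make a kinase-dead counterpart.
2. Shift raffinose cultures to 2% galactose for five hours, with and without paromomycin. Above all, tune induction so that the active kinase alone removes only part of the labeling.
3. Count over 100 cells per condition in three or more experiments. Subtract the treated percentage with peripheral signal from the untreated percentage. Sequestration should produce a greater loss with active kinase. Tally dots separately, as they do not establish PIP2 specificity.
4. Check whether a tolerated dose inhibits cells expressing soluble p110α more than kinase-dead cells. Compare them on identical medium, because galactose can itself increase drug toxicity.

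If imaging and growth agree, report reduced availability. Calling it sequestration also requires measuring total PIP2.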